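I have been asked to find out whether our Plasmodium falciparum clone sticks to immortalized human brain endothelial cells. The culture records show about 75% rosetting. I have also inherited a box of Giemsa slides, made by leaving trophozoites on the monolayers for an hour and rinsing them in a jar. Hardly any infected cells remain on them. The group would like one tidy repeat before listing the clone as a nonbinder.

These counts come from cells that both reached the monolayer and survived rinsing, and my clone could fail at either point. Its trophozoites arrive wrapped in uninfected red cells, which probably hide the adhesin PfEMP1. Broken rosettes reform immediately, magnetically purified infected cells clump together, and heparin can block adhesion itself.

I need contact before rosettes exist. I'll put unpurified, synchronized rings on the monolayers at 5% parasitemia and 1% hematocrit, using 500 µL of heparin-free endothelial medium per well. They will stay overnight at 37°C in 5% CO₂, until smears show pigmented trophozoites.

The attachment will be weak, so the jar must go. I'll remove the chambers and support the slide face down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. After glutaraldehyde fixation and Giemsa staining, I'll count infected cells per mm² across at least ten preselected fields.

This approach rests mainly on one line, and results vary between labs. I should check it with binding and nonbinding nonrosetting controls, started at both stages and washed identically, and immunostain bound cells for the rosetting variant.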